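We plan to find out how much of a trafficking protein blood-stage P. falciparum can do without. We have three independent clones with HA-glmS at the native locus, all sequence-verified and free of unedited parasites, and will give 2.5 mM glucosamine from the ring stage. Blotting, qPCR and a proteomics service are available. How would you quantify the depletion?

Leftover unedited parasites often mask a knockdown, but your verified clones dispose of that worry. What should guide your choice is that you had to alter the gene in order to control it. Such an alteration may reset the resting level, and any percentage calculated from that level inherits the shift.

HA-glmS insertion can do this with no glucosamine present, although nobody knows why or how often. Were your clones fourfold high, a 75% drop would only return them to normal, and you would wrongly call three quarters of the protein expendable.

So quantify against the unmodified parent, using an assay that doesn't rely on HA. Ask the proteomics service for targeted measurement of native peptides. Failing that or a native antibody, use efficiency-corrected RT-qPCR within the unaltered coding region, acknowledging that RNA is a proxy. Sample parent and clones, each with and without glucosamine, at matched stages in at least three biological replicates, and track their growth for three cycles. Report untreated clone over untreated parent, treated clone over untreated clone, and the product of the two. One minus that product is the fraction the parasites are really doing without.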